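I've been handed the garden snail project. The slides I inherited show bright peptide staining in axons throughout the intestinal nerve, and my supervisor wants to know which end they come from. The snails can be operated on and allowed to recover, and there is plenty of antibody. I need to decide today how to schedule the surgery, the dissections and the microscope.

I should tie the nerve, wait several days, and look for the side that loses staining compared with an untied nerve. That side has been cut off from its cell bodies. Transport speed tempts me to dissect tomorrow, but the predicted pileup might never appear, and fading probably requires degeneration. In the Aplysia esophageal nerve near 15°C, the wait is three days, with two being unreliable. Even that figure is thinly supported, and my snails need their own time course. I'll try days three, five and seven, treating unchanged staining as no answer.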